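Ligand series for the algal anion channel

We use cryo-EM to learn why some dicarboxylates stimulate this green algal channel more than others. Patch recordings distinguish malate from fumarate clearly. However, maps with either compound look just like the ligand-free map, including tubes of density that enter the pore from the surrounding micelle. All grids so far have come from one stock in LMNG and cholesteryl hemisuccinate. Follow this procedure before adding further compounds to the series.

1. Replace the stock with protein purified entirely without cholesteryl hemisuccinate (CHS), keeping the recipe otherwise identical. CHS can wedge into side portals and place its succinate on the residues that recognize dicarboxylates, apparently stabilizing a lipid plug. Every map in the series could therefore show the same CHS-bound state. Stronger ligand solutions are an unreliable cure, as CHS is enriched in the micelle.

2. Freeze malate, fumarate and ligand-free samples from the new batch. The blank reveals what withdrawing CHS does by itself.

3. Sort particles by density in the pore and portals, using C1 and the same effort throughout. Imposed symmetry blurs lipids, and backbone comparisons can miss unplugging.

4. Overlay any new ligand sites on sterol density in the earlier maps. Overlap supports competition, which needs checking because the precedent is a single channel. Test the contacts by recording from mutants.

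5. Label earlier results "no change detected with CHS present," since they cannot rank ligands. Book bilayer and voltage experiments if the new batch looks the same.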